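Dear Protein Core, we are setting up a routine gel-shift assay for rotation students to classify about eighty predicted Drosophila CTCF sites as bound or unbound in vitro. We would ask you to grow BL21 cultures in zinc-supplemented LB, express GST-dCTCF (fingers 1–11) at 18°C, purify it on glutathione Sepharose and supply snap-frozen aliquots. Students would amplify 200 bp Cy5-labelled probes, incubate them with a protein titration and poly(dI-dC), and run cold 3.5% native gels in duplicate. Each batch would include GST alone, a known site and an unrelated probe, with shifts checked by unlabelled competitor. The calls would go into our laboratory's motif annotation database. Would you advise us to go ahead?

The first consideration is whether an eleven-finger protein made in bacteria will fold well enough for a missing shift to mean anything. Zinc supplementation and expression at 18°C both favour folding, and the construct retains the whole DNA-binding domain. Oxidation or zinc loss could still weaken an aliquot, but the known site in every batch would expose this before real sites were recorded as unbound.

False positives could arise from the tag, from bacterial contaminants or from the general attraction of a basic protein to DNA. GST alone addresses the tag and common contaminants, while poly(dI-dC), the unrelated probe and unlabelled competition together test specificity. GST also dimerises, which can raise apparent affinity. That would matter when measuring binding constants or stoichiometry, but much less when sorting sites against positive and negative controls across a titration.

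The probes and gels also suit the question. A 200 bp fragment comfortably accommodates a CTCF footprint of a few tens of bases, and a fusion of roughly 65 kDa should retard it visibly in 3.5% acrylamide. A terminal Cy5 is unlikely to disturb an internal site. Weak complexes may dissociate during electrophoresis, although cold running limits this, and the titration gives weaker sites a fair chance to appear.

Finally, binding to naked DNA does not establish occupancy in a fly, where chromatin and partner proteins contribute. Defining the calls as in vitro covers that, but readers will still take them to describe dCTCF itself. Does a negative with the fragment mean a negative with the whole protein? One known site exposes a dead preparation, but cannot establish that equivalence for eighty other sequences.

Having the entire DNA-binding domain suggests that it should hold, and only experimental evidence, so far limited, indicates otherwise. The isolated Drosophila fingers can shift some sites normally while missing others that full-length CTCF binds. Neither the cause nor the miss rate is established, but the database risks acquiring false negatives that would surface only on retesting with the complete protein.

The advice is to switch the screen to full-length GST-dCTCF, which is active when made in bacteria. Verify an intact fusion of about 120 kDa, titrate around 0.2 µg per reaction with the existing controls, and base every unbound call on that protein.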